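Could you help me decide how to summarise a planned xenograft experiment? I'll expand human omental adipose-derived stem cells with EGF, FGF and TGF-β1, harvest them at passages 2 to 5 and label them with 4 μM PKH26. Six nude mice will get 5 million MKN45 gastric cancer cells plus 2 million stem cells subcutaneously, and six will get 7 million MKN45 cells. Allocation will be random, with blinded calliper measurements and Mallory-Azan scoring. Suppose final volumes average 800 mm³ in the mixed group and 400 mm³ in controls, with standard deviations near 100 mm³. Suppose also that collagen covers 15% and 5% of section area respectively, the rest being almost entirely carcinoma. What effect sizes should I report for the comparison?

An injected stem cell goes from growth-factor-rich culture through labelling and a wait in suspension into a poorly oxygenated pocket under the skin. It may die, divide or become a collagen-producing stromal cell, a fate that TGF-β1 exposure encourages. The main question for the summary is therefore whether the extra volume is carcinoma or simply stroma. Two million cells occupy only roughly 5 to 10 mm³, and the histology accounts for the matrix. Taking area fractions as approximate volume fractions gives 120 versus 20 mm³ of collagen, leaving about 680 versus 380 mm³ of carcinoma. Collagen explains only a quarter of the difference and would have to fill over half of each mixed tumour to erase the carcinoma advantage.

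The cancer cells also start at different numbers, five million versus seven million. That favours the controls, so it is unlikely to produce the larger mixed tumours. Dividing final volume by starting cell number would assume proportional growth, which crowding and early cell death make unreliable.

The primary effect to report is a twofold mean final volume, with a difference of 400 mm³. With six mice per group and standard deviations of 100 mm³, the approximate 95% confidence intervals are 270 to 530 mm³ for the difference and 1.6 to 2.6 for the ratio. Cohen's d is about 4, or Hedges' g about 3.7. Collagen area is 10 percentage points higher, a threefold proportion, with its interval to be calculated from the per-mouse scores. Estimated carcinoma volume, about 1.8-fold or 300 mm³ greater, is a useful secondary result. These effects should be described as those of co-injecting the preconditioned, labelled stem cells at an equal total cell dose.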